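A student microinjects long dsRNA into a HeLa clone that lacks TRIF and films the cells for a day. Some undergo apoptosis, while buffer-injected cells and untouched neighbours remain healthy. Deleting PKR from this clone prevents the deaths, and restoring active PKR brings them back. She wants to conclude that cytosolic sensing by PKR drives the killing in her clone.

**1. What would a hasty verdict get wrong here?**

It would reject her sound conclusion on the grounds that injected RNA can also engage endosomal sensing. That concern arises in ordinary HeLa cells, where PKR halts translation, cFLIP decays, and an otherwise tolerated TLR3-type signal activates caspase 8. In those cells, healthy neighbours do not exclude an endosomal contribution, and the two pathways need testing together.

**2. Which fact settles the matter for her cells?**

Her clone has no TRIF, the adaptor through which TLR3 signals. Even if RNA reaches endosomes and cFLIP disappears, this route cannot deliver a death signal. Acidification blockers and combined stimulation are unnecessary for her question.

**3. How should she analyse and report the experiment?**

She should make the usual knockout and rescue comparison. For each line, she divides apoptotic cells by injected cells at each time and compares the curves with buffer controls across independent repeats. Loss of death on deletion and its return on rescue justify reporting PKR-driven apoptosis in this TRIF-deficient clone.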